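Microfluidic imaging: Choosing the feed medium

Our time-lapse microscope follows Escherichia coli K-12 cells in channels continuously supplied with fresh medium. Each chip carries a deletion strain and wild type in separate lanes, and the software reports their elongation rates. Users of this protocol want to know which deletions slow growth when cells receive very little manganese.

1. Make the feed without manganese, iron or zinc. Use Chelex-treated RPMI containing 1% casamino acids, plus 1 mM MgCl₂ and 100 µM CaCl₂. A feed lacking only manganese can mislead, because 1 µM iron may abolish the defect, however precisely you image.
2. Grow cells overnight in this feed before loading, so they bring little stored metal.
3. Run the plain feed, separate feeds with 1 µM manganese, iron or zinc, and one with all three. Single additions reveal which metal rescues.
4. Pilot with wild type and a known sensitive strain. Iron masking has been shown for only one gene in a different bacterium, and wild type alone cannot reveal it.
5. Divide mutant by wild-type elongation rate in each feed. Retain deletions whose ratio is below one and recovers with manganese. Additional rescue by iron does not disqualify them.
6. Test retained deletions in cells lacking manganese importers, against that same background. A larger defect supports manganese specificity, which slow growth in a triply depleted feed cannot establish.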